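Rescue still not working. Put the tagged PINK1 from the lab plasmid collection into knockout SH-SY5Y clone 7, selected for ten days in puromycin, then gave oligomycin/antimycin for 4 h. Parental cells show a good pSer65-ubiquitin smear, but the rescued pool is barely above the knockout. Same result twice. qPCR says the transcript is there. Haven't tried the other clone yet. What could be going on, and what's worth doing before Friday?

Check which end the tag is on. My first suspect is an N-terminal tag, which can block PINK1's mitochondrial targeting while leaving the transcript looking fine. Read the map today and send the plasmid for whole-plasmid sequencing, which will also reveal a kinase-dead or truncated insert. If it's wrong, switch to untagged or C-terminally tagged wild type.

Next likeliest is that few cells in the pool make enough protein. Puromycin survival doesn't guarantee expression, and your qPCR may detect residual knockout transcript or plasmid DNA. Blot your existing lysates for PINK1, looking for about 63 kDa plus the tag after treatment. Little or no band points to expression or targeting, while a strong band suggests inactive or misplaced protein. If the construct is right but expression is poor, remake the pool with an EF1α lentivirus.

Less likely, clone 7 has a defect of its own. Before Friday, transiently transfect it and the other clone with your current plasmid or verified untagged PINK1, including GFP to check delivery. Treat after 24 to 48 h and blot beside parental cells. If only untagged PINK1 rescues, blame the construct. If both do, blame the pool, and if only the other clone responds, move to it. Nucleofect if you can, as SH-SY5Y lipofect poorly.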